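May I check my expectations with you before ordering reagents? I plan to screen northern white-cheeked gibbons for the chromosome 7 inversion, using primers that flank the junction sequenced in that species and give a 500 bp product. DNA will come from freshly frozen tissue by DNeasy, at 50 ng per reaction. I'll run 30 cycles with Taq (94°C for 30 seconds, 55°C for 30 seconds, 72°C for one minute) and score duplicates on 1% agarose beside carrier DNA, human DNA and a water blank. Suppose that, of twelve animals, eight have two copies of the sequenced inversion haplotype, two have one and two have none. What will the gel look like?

Let's count templates first. At roughly 3 pg per haploid genome, 50 ng gives us about 16,000 junction copies in a homozygote and 8,000 in a heterozygote. A visible band of 10 ng needs about 2 × 10¹⁰ molecules, or a few million-fold amplification. Thirty cycles at 80–90% efficiency offer roughly 50–200 million-fold, so both genotypes should approach plateau, shrinking their one-cycle difference. A minute is ample for Taq to copy 500 bp.

Could we miss a carrier through primer mismatch or poor template? The primers come from this species, and our carriers have the very haplotype that was sequenced, so mismatch is not a realistic problem. Column-purified DNA from freshly frozen tissue should easily supply intact 500 bp targets. An individual failed extract is unlikely, though a control amplicon would confirm the negatives.

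On the uninverted chromosome, our primer sites are far apart or wrongly oriented, so we get no product.

We therefore expect a single 500 bp band in both duplicates from ten animals, and none from the other two. The known carrier should be positive, with human DNA and water negative. The eight homozygotes and two heterozygotes will look much alike, so distinguishing them would require a second PCR across the uninverted junction.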